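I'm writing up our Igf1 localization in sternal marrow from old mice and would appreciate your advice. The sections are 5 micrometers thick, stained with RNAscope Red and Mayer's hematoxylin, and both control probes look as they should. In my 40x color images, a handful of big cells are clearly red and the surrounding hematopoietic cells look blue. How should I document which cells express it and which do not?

The RNAscope Red reaction product is fluorescent, which lets you see dots that are lost against hematoxylin in transmitted light. Your blue cells are mostly nucleus and tightly packed, so scoring those pictures would probably undercount positives.

Return to the same slides and pair every brightfield picture with a TRITC/Cy3 exposure long enough to show weak puncta. Do this before describing any cell as negative. Keep the settings unchanged for the negative probe, and distrust smooth or green-visible signal, because bone and erythrocytes glow on their own.

On the overlay, trace cells from brightfield and count their fluorescent puncta, skipping any that straddle two cells. Pick brightness, size and count thresholds that exclude more than 99% of negative-control cells. With RNA preservation confirmed, cells below threshold can be reported as "not detected."

The size of the undercount is not established, so give the fraction of fluorescent positives that brightfield missed in each class, and try nearby thresholds. Your figure should show both views with controls, keeping staining strength distinct from percent positive.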